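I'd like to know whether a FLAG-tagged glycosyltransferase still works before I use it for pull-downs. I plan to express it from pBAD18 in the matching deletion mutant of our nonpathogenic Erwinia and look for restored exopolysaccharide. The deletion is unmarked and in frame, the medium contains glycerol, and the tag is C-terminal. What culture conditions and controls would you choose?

Most people would first worry about disrupting downstream genes, but your in-frame deletion makes that unlikely. I'd think harder about whether your switch has a real off position. A greatly reduced activity can still have a large effect when little is needed. Immunologists meet this when a protein mutated to escape T cells activates them anyway, probably because those cells respond even to impaired ligands.

Your uninduced plasmid may similarly supply all the enzyme required, so using it as the blank could condemn a perfectly good tag. There is also an unexplained effect, known from just one Erwinia gene: leakage restores exopolysaccharide, but 0.2% arabinose pushes it down to mutant levels.

Give both mutant and wild type either the tagged construct or empty vector. Grow all four without glucose, at zero and 0.2% arabinose, and compare yield per cell at the same growth phase. Look at the uninduced mutant first, since reproducible rescue there shows that the tagged enzyme works. If the induced construct also depresses wild-type production, failure at 0.2% is no evidence that the tag inactivates it.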